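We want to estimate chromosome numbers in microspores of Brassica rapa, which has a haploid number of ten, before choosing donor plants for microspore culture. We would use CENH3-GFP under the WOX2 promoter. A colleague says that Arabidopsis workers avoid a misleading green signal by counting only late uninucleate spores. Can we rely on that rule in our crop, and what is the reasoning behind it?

Observed dots equal resolved centromeres plus background dots. From meiosis through early microspores, Arabidopsis typically gives zero plus one, so five chromosomes read as one. The background disappears in mid-uninucleate spores and the reporter appears in late ones, leaving a usable, slightly low count.

That makes waiting workable, but laboratories' results disagree, and Brassica's timing might be different. Measure both terms across stages at fixed settings: nontransgenic plants must give zero, and diploid reporter plants mostly ten, with nothing higher. Count where both conditions hold, or else use spreads.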